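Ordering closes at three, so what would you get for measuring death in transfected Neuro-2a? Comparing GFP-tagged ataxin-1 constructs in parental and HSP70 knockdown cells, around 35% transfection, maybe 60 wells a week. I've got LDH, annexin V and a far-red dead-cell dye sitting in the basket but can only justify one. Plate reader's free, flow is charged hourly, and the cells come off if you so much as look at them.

Get the far-red dead-cell dye, provided you have a fluorescence microscope with a Cy5 channel or can afford a little flow time. With 35% transfection, you need to score death specifically in GFP-positive cells, and the dye lets you do that without washing. Check that it is a no-wash, membrane-impermeant DNA stain such as DRAQ7, since the fixable amine-reactive kind normally needs washes.

LDH is tempting with a free plate reader, but the untransfected majority dilutes the signal, and any difference in transfection between parental and knockdown cells could look like a difference in toxicity. It would suit uniformly expressing stable lines. Annexin V is better if you specifically need early apoptosis, but harvesting fragile cells can create false positives.

I'd run it like this:

1. Seed about 10,000 cells per well in a 96-well plate coated with poly-D-lysine, if you have it, and transfect the next day.
2. Include GFP alone, reagent-only and untransfected wells for both lines, since HSP70 knockdown may raise baseline death, plus a detergent-killed well to set the dye threshold.
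3. At 48 hours, add concentrated dye and Hoechst gently down the wall without removing any medium. Aim for final concentrations of about 3 µM for DRAQ7 and 1 µg/ml for Hoechst 33342.
4. Leave for 20 to 30 minutes so floaters settle, then image several hundred GFP-positive cells per condition.
5. Report the percentage of GFP-positive cells that are dye-positive, alongside live GFP-positive cells per field. Dead cells can lose GFP, so the percentage alone can underestimate toxicity.
6. Divide each construct's viable fraction, controls included, by that line's reagent-only value (scored on all cells). Knockdown cells may tolerate even GFP or unexpanded ataxin-1 poorly, so dividing by those could hide their vulnerability. Normalise to GFP only if it proves harmless in both lines.

On the first run, add 24 and 72 hour wells to find the best window. If you have no suitable microscope, pipette the cells off in their own medium and run the same dye by flow, allowing one to two hours a week with a plate loader.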